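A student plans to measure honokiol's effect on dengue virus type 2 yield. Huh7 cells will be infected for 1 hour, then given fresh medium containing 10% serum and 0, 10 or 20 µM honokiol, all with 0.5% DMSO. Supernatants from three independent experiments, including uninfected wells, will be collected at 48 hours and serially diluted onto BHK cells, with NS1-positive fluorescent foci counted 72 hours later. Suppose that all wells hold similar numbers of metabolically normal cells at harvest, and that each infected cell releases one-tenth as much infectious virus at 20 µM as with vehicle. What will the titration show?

The 20 µM supernatants will give about one-tenth the vehicle titre, a drop of roughly one log in focus-forming units per ml. Uninfected wells should give no foci, and the 10 µM result cannot be specified from the information given.

Honokiol could lower yield simply by damaging the Huh7 cells, but that would require fewer or sicker cells, and here their number and metabolism are comparable. DMSO is also matched. All wells were infected before treatment, so they begin with similar numbers of infected cells, and the titre follows their reduced output. Less secondary spread could widen the gap somewhat. The result reflects a real reduction in infectious virus production.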